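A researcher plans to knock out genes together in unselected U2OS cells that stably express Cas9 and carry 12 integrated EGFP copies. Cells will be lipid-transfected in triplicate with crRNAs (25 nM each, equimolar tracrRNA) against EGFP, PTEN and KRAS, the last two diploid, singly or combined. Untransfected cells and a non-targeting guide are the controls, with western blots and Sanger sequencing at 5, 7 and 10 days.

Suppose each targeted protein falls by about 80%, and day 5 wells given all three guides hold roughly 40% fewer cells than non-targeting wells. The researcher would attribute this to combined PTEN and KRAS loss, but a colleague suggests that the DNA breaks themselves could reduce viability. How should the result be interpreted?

Let's count what each well experiences. The non-targeting guide makes no cuts. The triple mix targets two PTEN sites, two KRAS sites and twelve EGFP sites, giving sixteen in all, and more after replication. Our comparison cancels lipid exposure and Cas9 expression, but it leaves all of that DNA damage on one side.

Could it cost 40% of the cells? An 80% protein loss tells us cutting is extensive. U2OS cells retain functional p53, and multiple breaks can cause arrest, rearrangements or death. With a doubling time of roughly a day or a little more, we need lose only about three-quarters of one doubling over five days. That is well within reach. Meanwhile, PTEN loss generally favours growth, and we have no evidence that these cells depend strongly on KRAS.

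We also have 75 nM guide in the triple wells. If the non-targeting wells receive only 25 nM, transfection toxicity may not cancel either, although that is probably the smaller effect. Westerns and sequencing confirm editing without separating these causes.

So we cannot attribute the deficit to combined PTEN and KRAS loss. The colleague's explanation is the likelier one, with EGFP supplying most of the breaks. We should first count the EGFP-only wells, where twelve sites are cut without losing a useful gene. A similar deficit there would point to cutting toxicity. We should then compare PTEN plus KRAS, omitting EGFP, with two guides cutting neutral diploid sites at equal total RNA. Only a deficit beyond that control would support a gene-specific effect.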